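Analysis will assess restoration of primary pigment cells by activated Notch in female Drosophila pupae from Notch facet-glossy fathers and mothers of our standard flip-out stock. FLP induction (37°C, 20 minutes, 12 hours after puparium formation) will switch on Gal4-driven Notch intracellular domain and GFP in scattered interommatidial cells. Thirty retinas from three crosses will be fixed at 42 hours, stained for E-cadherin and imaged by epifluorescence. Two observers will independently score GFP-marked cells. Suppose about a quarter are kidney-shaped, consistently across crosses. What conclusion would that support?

Kidney-shaped cells can be read as restored primaries only if the retina would otherwise lack them. Notch is on the X chromosome, and facet-glossy is recessive. Daughters of this cross receive the mutant allele from their fathers and a wild-type allele from the flip-out stock, so they will be heterozygous and will form primary pigment cells essentially normally. Their brothers cannot substitute, because their only X is maternal.

Marked cells with a primary shape could then arise in two ways. Induction at 12 hours precedes primary cell selection, so some marked cells will become primaries in the ordinary course of development. Activated Notch may also push additional cells towards that fate. A figure of one quarter does not separate these possibilities without GFP-only clones for comparison. Agreement between observers and across crosses shows reproducibility, but all three crosses share the same unsuitable genotype.

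To test restoration, we will need to cross homozygous facet-glossy mothers to males supplying the flip-out components and score the hemizygous sons. Any X-linked component, as hs-FLP often is, must first be recombined onto the mutant chromosome or replaced with an autosomal insertion. Unmarked tissue and GFP-only clones in mutant males will establish the baseline defect.

As designed, the result would show only that about a quarter of cells expressing activated Notch take on a primary-like shape in a phenotypically normal retina. It would not demonstrate rescue of facet-glossy.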